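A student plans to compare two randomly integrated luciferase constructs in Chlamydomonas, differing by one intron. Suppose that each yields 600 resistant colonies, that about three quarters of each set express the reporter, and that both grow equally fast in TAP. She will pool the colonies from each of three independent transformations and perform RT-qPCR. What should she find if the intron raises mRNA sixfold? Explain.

Model answer: These are averages over unsorted individuals, which can understate a difference when inactive members thin the signal down to background. Chlamydomonas pools with few expressers can thus show flat mRNA despite differing luciferase activity. Dilution is the probable cause, and results vary among labs, so the fraction expressing is the thing to check.

Here it is three quarters for both constructs. Each pool retains most of its expressers' signal, and the equal fractions cancel in the ratio. She should find roughly sixfold more mRNA, or about 2.6 cycles.

With expressers in the majority, she can pool without enrichment. She should use DNase-treated RNA with the routine parental and no-reverse-transcriptase controls, and report 2^(−ΔΔCq) together with the fraction expressing.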